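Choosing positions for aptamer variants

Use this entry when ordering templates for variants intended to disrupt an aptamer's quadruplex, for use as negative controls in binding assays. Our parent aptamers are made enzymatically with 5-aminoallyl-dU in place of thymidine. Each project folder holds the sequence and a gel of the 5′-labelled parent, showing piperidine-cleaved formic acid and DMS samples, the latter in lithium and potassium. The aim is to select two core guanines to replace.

Normally one counts DMS bands as guanines, but aminoallyl-dU (X) also cleaves in both reactions, so that count could make you mutate the wrong positions.

1. Assign the ladder as A+G+X and the DMS lanes as G+X, because every overlooked X shifts subsequent numbering.
2. Identify X bands from the sequence and set them aside, since they do not measure guanine exposure.
3. Choose two correctly numbered guanines that are strongly protected in potassium.
4. Resolve doubts before ordering by probing a thymine version, which should lack X bands. Evidence for this cleavage remains limited.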